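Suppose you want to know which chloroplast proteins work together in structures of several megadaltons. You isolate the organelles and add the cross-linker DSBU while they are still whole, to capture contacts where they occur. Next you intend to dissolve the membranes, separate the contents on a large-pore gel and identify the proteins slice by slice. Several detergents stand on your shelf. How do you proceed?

Extract with 1% SDS, having used about 1 mM DSBU. You were taught that fragile complexes need mild detergents, but these are now tied together covalently, and your difficulty is getting them out. Cross-linked chloroplasts largely resist digitonin, while dodecyl maltoside frees mostly things below 2 MDa. For the gel, use 0.1% SDS in the cathode buffer and leave out all Coomassie, because the detergent already provides charge. Run a sample without cross-linker alongside to check that the big assemblies depend on the links, and remember that native standards give you only apparent masses here.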